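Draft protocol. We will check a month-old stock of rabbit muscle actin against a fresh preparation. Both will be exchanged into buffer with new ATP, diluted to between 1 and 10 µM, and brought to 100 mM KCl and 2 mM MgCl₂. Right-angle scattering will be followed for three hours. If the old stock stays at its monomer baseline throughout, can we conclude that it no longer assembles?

Comments. Spent nucleotide is the first thing a reader will suspect, but the buffer exchange excludes it.

The conclusion rests on silence from an indirect readout, which misleads whenever something can be active without meeting the detector's further needs. A haloarchaeal actin in molar KCl, for instance, can form pelletable polymer that goes unseen by scattering until PEG is added, probably because its filaments are short or unstable.

Yours, however, is muscle actin in ordinary polymerizing salt. It forms long filaments that raise scattering severalfold unaided, and your range lies well above its critical concentration. A flat trace would mean what you propose.

1. Record each baseline before adding salt.
2. Follow both stocks in the buffer as drafted.
3. If only the fresh stock rises, report that the old one has lost detectable assembly at up to 10 µM, and replace it.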